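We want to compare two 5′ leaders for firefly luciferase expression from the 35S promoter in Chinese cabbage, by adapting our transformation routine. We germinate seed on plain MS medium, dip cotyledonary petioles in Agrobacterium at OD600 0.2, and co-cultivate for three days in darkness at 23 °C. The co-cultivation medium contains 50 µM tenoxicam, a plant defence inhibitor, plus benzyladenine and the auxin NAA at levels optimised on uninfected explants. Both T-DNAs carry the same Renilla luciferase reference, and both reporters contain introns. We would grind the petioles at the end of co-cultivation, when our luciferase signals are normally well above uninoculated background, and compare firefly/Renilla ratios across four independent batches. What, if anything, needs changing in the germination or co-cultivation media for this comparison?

I need any difference in firefly/Renilla to come from the leaders, so I'll start with the T-DNA in the bacterium. Agrobacterium can express 35S constructs and will be ground up with the petioles, but it cannot splice the introns, so it should contribute essentially no active luciferase.

Next comes delivery. No acetosyringone is listed, and hormone levels optimised on uninfected explants may not suit infected ones, where ethylene and browning could reduce transfer or later regeneration. However, I need no shoots, and this routine already gives signals well above background on day three. Plain germination medium evidently supplies competent tissue too. Variation in delivery should largely cancel because both reporters travel on one T-DNA.

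Once the DNA is in the nucleus, tenoxicam or the hormones could alter 35S activity relative to the reference promoter. Both constructs share those promoters and the medium, so that shift should cancel between them. The transcripts could then be translated or degraded at different rates, but that is the leader effect I want. Auxin, darkness or infection might influence its size, which makes this a result for co-cultivated petioles. Removing the hormones would only substitute another physiological state and jeopardise a working assay.

Finally, the enzymes must survive grinding and produce light. Could tenoxicam carried into the extract inhibit one? Even if the tissue reached 50 µM, extraction and assay would dilute it to a few micromolar or less. More decisively, both constructs make the same two enzymes, so any fractional inhibition should be shared. Four independent batches will show how reproducible the difference is.

None of these routes gives me a reason to alter the routine. I would keep both media unchanged and run the comparison as planned.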